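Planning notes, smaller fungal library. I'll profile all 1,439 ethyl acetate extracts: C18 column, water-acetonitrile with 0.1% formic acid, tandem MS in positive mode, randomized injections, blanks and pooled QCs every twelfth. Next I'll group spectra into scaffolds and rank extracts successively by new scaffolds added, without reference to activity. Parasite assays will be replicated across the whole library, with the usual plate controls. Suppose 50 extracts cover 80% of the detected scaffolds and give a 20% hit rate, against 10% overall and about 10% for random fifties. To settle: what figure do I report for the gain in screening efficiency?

Your figure depends partly on whether this chemistry suits the method. Reversed-phase LC with positive electrospray and spectral clustering works best on moderately polar molecules that ionize readily and fragment informatively, such as peptides and drug-like compounds. Ethyl acetate extracts of fungi largely fit, being rich in alkaloids, cyclic peptides, polyketides and oxygenated terpenoids. Some acidic or very nonpolar metabolites will be missed, and adducts can split one family into several clusters. That limits your 80% to detected scaffolds, but it cannot create a false hit rate, because activity is measured independently across the whole library.

Hit rate as a measure of efficiency also carries an assumption from pure compound libraries, where each hit is a different molecule. Extracts are mixtures, so several hits may share one active, and your ranking favours rich extracts with more chances of containing one. That is a legitimate way to find active extracts more cheaply. It would erase the gain in distinct chemistry only if your ten hits were about twice as redundant as those from a random fifty, which seems unlikely when you select for new scaffolds, though dereplication would be needed to claim a gain in compounds.

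I would report a twofold enrichment in hit rate, 20% against 10%, or five extracts screened per hit instead of ten. Give the counts, 10 of 50 against about 144 of 1,439, and the panel's position among your random draws, of which roughly 2–3% should do as well. With only ten hits, twofold is an approximate guide to future screens. Separately, state that the library is about 29-fold smaller while retaining 80% of detected scaffolds and about 7% of active extracts. The 29-fold figure describes assay workload, and it excludes the initial cost of profiling everything.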